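Transfer-deficient mutants of ATG2A are supposed to tell researchers whether cells need this protein to move lipids. But ATG2A also fastens membranes together, and the mutants can do that badly too, even when their abundance and location look normal. Whenever two activities rely on one structure, an attack on either may injure both, making the chosen one seem indispensable.

Users of our facility should bear this in mind for projects like the following.

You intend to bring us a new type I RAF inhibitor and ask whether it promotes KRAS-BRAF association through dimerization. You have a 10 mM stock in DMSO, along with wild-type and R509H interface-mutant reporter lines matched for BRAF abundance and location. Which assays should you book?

Your mutant must lose dimerization and keep drug binding, just as an ATG2A mutant must lose transfer and keep tethering. Abundance and location vouch for neither. R509H weakens binding of the type I inhibitors examined so far by about four- to sevenfold, so we would suspect the same for yours. A curve displaced to higher doses could then be misread as a response abolished by loss of dimers.

Book our tracer-displacement assay first, with both purified kinase domains, because binding has to be established compound by compound. We determine tracer affinity for each protein before comparing Ki values. Then book cellular dimerization and association titrations wide enough to cover any shift. We will describe a lost response as dimer-dependent only when the mutant carries comparable drug and no longer dimerizes.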